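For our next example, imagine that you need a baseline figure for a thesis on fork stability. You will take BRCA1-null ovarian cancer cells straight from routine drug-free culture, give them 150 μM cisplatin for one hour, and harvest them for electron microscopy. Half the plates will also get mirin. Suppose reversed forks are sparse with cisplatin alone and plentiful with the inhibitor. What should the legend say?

A hurried legend might say that these cells can hardly reverse their forks, and that would be wrong. The microscope shows only the structures that survive until harvest. A fork that reversed and then lost its regressed arm to a nuclease drops out of your count, which is why you included an MRE11 inhibitor.

Now, can you trust the rescue? It becomes ambiguous when these cells have had a cisplatin pre-dose the day before. Under that schedule, mirin restores reversed forks although DNA fibers reveal no degradation for it to prevent. But look at where our cells came from. They go from drug-free medium into a single exposure. After that treatment, the two assays agree: nascent tracts shorten by around 30%, and mirin rescues the tracts along with the reversed forks. The ordinary interpretation applies.

So carry out the experiment in the ordinary way. First, set up untreated plates, cisplatin plates, and plates with cisplatin plus mirin. A workable mirin treatment is 50 μM for four hours, with the cisplatin present for the final hour. Second, harvest all the plates together, crosslink the DNA with psoralen to preserve the fork structures, and enrich for replication intermediates. Third, code the samples so that you score them blind, and express reversed forks as a fraction of all forks scored. Fourth, compare that fraction with and without mirin across independent repeats.

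You have no reason here to book further microscope sessions in another cell line to explain the rescue. Given the outcome we supposed, write in your legend that reversed forks undergo MRE11-dependent degradation in BRCA1-null cells after a single cisplatin dose.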